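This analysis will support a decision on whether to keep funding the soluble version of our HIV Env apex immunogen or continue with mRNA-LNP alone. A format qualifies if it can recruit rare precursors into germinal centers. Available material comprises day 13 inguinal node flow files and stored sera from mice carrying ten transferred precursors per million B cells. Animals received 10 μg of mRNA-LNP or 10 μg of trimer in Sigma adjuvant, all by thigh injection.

**Required data.** The existing files cannot disqualify the protein. In this adjuvant, an apex trimer capable of priming intraperitoneally may look inert intramuscularly. An intraperitoneal cohort will therefore provide the primary protein result, and thigh-injected protein will serve as a route control.

**Added cohort.** One day after transfer, mice will receive 200 μL containing 10 μg of trimer in equal volumes of PBS and Sigma adjuvant, mixed for at least 25 minutes. Spleens will be sampled on days 8, 13, and 42.

**Endpoint.** We will compute 100 × donor germinal center B cells / all germinal center B cells, with specificity established by antigen and epitope-knockout probes.

**Decision rule.** Reproducible, specific splenic recruitment qualifies the protein. A negative will be accepted only after reviewing epitope-specific IgG and an intraperitoneal control at about 100 precursors per million. Host germinal centers alone will not validate delivery.

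**Limits.** Protein-to-mRNA ratios describe regimens that differ in route, tissue, effective dose, and anchoring. The route effect has limited support in mice and does not predict failure in primates.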